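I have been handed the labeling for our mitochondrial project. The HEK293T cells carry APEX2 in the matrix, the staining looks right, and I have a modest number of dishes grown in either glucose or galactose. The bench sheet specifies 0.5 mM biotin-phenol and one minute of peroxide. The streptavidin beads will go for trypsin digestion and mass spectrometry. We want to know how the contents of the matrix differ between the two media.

With few dishes, should I change the probe? I remember that 0.5 mM limits yield when the thing being captured is RNA. For that job I would start at 5 mM biotin-aniline, which recovers more RNA while staying spatially specific, and I would avoid 5 mM biotin-phenol because it picks up off-target transcripts.

But these beads are going for trypsin digestion, so I am measuring proteins. The customary biotin-phenol conditions were developed for exactly that purpose, and poor RNA recovery costs me nothing. I will follow the sheet.

That means 30 minutes in 0.5 mM biotin-phenol at 37°C, one minute in 1 mM hydrogen peroxide, and three quenching washes with ascorbate, azide and Trolox. I will lyse with quenchers present, bind the proteins to streptavidin and wash thoroughly before digestion. Each medium gets its own replicates and a no-peroxide control, which will show me endogenous biotinylated proteins and anything that sticks to the beads. I will save a little lysate to confirm labeling on a blot, and then book the instrument.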